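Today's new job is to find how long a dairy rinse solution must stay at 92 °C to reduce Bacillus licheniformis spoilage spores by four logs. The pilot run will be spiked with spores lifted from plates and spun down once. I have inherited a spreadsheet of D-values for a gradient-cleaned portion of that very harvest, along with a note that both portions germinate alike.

Most people would start by quadrupling the spreadsheet's D-value. That risks undertreating, because barely washed spores, especially from plates, can survive wet heat longer than their purified siblings despite identical germination. Evidence from other species cannot tell me the gap here. I will therefore heat the actual spike in the rinse solution at 92 °C, count survivors over time, and read the four-log time off the curve. After adding heating lag and a batch margin, I will confirm the hold with that spike at the coldest point.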